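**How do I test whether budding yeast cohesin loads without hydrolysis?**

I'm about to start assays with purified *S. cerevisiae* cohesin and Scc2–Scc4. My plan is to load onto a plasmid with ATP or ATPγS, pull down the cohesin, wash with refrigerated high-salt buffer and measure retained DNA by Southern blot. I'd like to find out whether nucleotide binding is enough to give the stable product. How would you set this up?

**Best answer:** Add a warm high-salt incubation after your washes. Fission yeast cohesin and loader, given ADP·BeF₃, form an intermediate that encircles DNA and passes for loaded cohesin after cold washing. An hour at 32°C in high salt removes it, while the ATP product stays put. You have a different species and analog, so treat this as a risk and check that the separation works for your proteins.

Run ATP, ATPγS and no-nucleotide reactions on closed plasmid. After washing, take one sample immediately, a second after 60 minutes at 32°C in high salt, and a third after 60 minutes in the same buffer on ice. I'd begin with 500 mM NaCl, and try that exact time and temperature before changing either.

If ATP retention holds while ATPγS retention falls, your washes were counting a less stable state. If both hold, the product may be stable or the challenge too weak. If both fall, check harshness, bead losses and your ATP loading. Make survival of the warm hour a requirement for calling the ATPγS product stably loaded.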